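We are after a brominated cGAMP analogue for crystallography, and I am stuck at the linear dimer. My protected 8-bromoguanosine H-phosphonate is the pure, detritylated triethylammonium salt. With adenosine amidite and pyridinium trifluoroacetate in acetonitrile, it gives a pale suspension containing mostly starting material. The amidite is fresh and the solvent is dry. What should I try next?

The suspension points to poor solubility, which more activator or ethylthiotetrazole will not repair. Apply the acid and pyridine treatment even though the DMT is gone, checking acid tolerance first. Per mmol, stir ten minutes in 12 mL each of dichloromethane and 6% dichloroacetic acid in dichloromethane, with 10 equivalents of water. Add 18 equivalents of pyridine, concentrate, and co-evaporate three times from dry acetonitrile without purifying. Once the residue dissolves in acetonitrile, couple at 0.1 M with 1.3 equivalents of amidite and no added activator. Precedent is sparse, so start small.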